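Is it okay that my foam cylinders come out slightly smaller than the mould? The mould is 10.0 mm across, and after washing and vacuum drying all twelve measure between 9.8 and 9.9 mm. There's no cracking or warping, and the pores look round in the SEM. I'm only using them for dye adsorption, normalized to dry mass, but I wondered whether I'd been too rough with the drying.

Yes, that's fine. A 1 to 2% loss in diameter is small and normal, because monomers contract as they polymerize and washing removes a little soluble material. Overly harsh drying would show up as cracks, warping or flattened pores, and you have none of those, with good agreement across all twelve.

Since you normalize to dry mass, the shrinkage needs no correction. Keep the same drying routine and go ahead with the adsorption runs, using the measured dimensions if you report density or porosity.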